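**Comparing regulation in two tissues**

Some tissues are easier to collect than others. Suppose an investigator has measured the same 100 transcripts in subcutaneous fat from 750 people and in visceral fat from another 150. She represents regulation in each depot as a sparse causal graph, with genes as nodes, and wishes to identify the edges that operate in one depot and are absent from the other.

An edge may be missing from a fitted graph because it does not exist or because the sample was too small to expose it. Direct comparison confuses these cases. Equalizing the samples reduces the confusion at a price in power, and the direction of the question determines whether that price matters.

Let f denote the share of resampled datasets whose fitted graph includes an edge. Always obtain f(visceral) by bootstrapping, that is, sampling with replacement, at the full size of 150.

For edges peculiar to subcutaneous fat, bootstrap all 750 observations and order edges by f(subcutaneous, full) − f(visceral). Downsampling would weaken the very signal being sought, usually by more than the reduced bias is worth.

For edges peculiar to visceral fat, take repeated subcutaneous subsets of 150 without replacement and use f(visceral) − f(subcutaneous, subset). The lost power now falls only on the subtracted term, and AUROC is ordinarily unchanged or improved.

Support for this rule comes chiefly from sparse linear Gaussian networks with size ratios up to ten. Verify it, and set thresholds, by simulating data like your own.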